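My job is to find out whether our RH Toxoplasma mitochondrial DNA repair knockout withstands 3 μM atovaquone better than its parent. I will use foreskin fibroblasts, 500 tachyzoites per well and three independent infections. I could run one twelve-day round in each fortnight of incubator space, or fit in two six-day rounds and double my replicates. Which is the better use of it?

Six days is what parasites need when nothing holds them back, and I would be applying it to inhibited ones. Until a slow responder has had its time, it gives the same reading as one that will never respond. I remember that some cancer lines seem untouched by an inhibitor of the enzyme MTAP after six days but are highly sensitive after twelve, possibly because they compensate at first.

For me the belated response would be plaque formation. Extra replicates could just give more zeros, and I would wrongly conclude that both strains die.

I will take the longer round, because repair-deficient Toxoplasma can live through continuous atovaquone while growing too slowly to plaque in a week. I will allow 4–5 hours for invasion, aspirate, add drug and leave it on. Spare wells will be checked for healthy vacuoles on days 5 and 7. Separate vehicle plates get fixed on day 6, and both strains' treated plates at about day 12.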